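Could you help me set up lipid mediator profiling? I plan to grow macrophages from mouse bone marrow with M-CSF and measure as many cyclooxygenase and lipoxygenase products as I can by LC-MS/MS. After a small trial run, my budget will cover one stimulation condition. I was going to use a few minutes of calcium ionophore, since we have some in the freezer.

Plan around 1% v/v Staphylococcus aureus-conditioned medium, sterile-filtered and applied for 3 hours. In C57BL/6J macrophages grown your way, it raises most lipid mediators strongly and gives substantially more total product than the usual 2.5 µM A23187 for 15 minutes. The difference could reflect the stimulus, its dose or the longer incubation.

Not every lab finds the same order, so spend your trial run checking it. Use at least three mice of a single sex, and give each animal's cells both stimuli, in separate wells, for both lengths of time.

Apply the medium as 15 µL in 1.5 mL PBS with 1 mM calcium chloride, always from the same batch. Its control is 1% uninoculated broth, while the ionophore's control is its solvent. Add cell-free blanks so that you do not credit the macrophages with signal from the medium. Stop the supernatants in ice-cold methanol with deuterated standards, extract on C18, and test the cells for viability.

Keep ionophore only if it leaves the cells viable and its best target yield above blank at least equals the medium's. If it falls short, put your budget into conditioned medium.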